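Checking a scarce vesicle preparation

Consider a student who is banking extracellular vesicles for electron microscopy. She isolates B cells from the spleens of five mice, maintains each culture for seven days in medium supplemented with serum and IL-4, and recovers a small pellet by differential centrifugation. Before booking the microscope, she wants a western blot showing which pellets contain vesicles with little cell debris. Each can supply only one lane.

The appropriate marker is CD9. Although CD9, CD63 and CD81 are often listed as equivalents, their detection in B-cell vesicles varies with stimulation. IL-4 by itself yields reliably detectable CD9 only. LPS gives strong CD9 and CD81, and the two stimuli together give strong signals for all three. Choosing CD81 because the parent cells express it therefore risks condemning sound pellets.

After piloting the antibody, the student should separate about 10 µg per pellet under non-reducing conditions and verify loading with Ponceau. She needs lanes for lysate and identically processed cell-free medium, because serum may supply CD9. Cutting the membrane near 50 kDa allows detection of both CD9 (22–27 kDa) and calnexin (about 90 kDa).

A pellet qualifies when CD9 clearly exceeds the medium background and calnexin appears only in the lysate. An absent CD9 band calls for a known positive control before rejection.

The supporting evidence is narrow and qualitative, and undetected proteins may still be present. Other ages, species, stimuli or culture periods warrant a pilot of all three markers.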